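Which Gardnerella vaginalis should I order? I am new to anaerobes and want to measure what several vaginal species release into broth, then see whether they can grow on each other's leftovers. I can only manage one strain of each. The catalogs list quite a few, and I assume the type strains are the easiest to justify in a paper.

Strains of one species can differ by an entire fermentation product. The G. vaginalis type strain, ATCC 14018, gives no detectable formate, and its pyruvate formate-lyase gene contains an early stop codon, the likely but unproven cause. With it, you could overlook feeding of an Eggerthella-like formate consumer. Order UPII 315-A, which makes formate like its relatives.

For every species, check that your candidate's own pathway genes are unbroken, then measure products in three anaerobic cultures after two days, subtracting sterile broth values. Favor a type strain only if it passes both checks.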